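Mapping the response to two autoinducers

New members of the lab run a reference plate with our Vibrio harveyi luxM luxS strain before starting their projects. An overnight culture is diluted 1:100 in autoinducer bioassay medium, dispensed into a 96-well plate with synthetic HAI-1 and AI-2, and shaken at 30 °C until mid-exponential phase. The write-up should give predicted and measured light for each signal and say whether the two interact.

1. List every signal that will be present at read time, because the whole prediction depends on this. The strain retains CqsA, whose product, CAI-1, accumulates mainly around stationary phase. If unsure, sample culture fluid during growth and test it with signal-specific reporters.

2. Predict HAI-1 alone at about three orders of magnitude below equimolar AI-2. Those wells resemble a dark luxS cqsA mutant, in which vacant receptors keep the relay phosphorylated and LuxR scarce. Assuming a substantial partial response can put you out by a hundredfold or more.

3. Use only luminescence to set this expectation. Exoprotease production and kinase inhibition show much smaller gaps between the signals and do not predict light.

4. Cross both signals at 0, 0.1, 0.25, 1, 5 and 25 µM. AI-2 should plateau above roughly 5 µM, so look for cooperation at its two lowest nonzero doses. There, expect 0.1 µM HAI-1 to roughly double the light, with little gain from more.

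5. Compute R = (light − blank) / optical density to allow for cell number. A mixture is more than additive when R(both) > R(HAI-1) + R(AI-2) − R(vehicle). Subtracting vehicle avoids counting the baseline twice.

6. Before discarding HAI-1 over dark wells, see whether it enhances low-dose AI-2, since good stock also looks weak alone. Make sure it is the D-isomer, as the L-form does almost nothing.

7. Read again at 14–16 hours, when a strong HAI-1 response may include endogenous CAI-1. Test that by giving HAI-1 to a triple synthase mutant with and without a CAI-1 source. The explanation remains an inference, and a little CAI-1 may be present early.

8. Confirm the ratio with your own cultures, because it rests on limited evidence and experience elsewhere is mixed. Do not apply it to overnight readings, spent-medium additions or receptor mutants, where HAI-1 may induce strongly.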